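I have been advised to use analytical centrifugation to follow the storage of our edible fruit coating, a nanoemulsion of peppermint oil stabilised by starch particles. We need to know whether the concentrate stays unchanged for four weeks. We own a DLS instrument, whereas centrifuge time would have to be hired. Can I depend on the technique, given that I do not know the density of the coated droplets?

Most people would start by watching the DLS z-average and take a level trace as a pass. For dodecane stabilised by PGMA–PTFEMA particles, that gives the wrong verdict: the droplets undergo Ostwald ripening for weeks while the average hardly responds. Centrifugation does expose that growth. Your coating may or may not mislead DLS in the same way, and a paired test will tell you.

You can depend on centrifugation for relative change. Enter the density of your peppermint oil and keep it fixed throughout. Leaving out the denser starch layer biases the absolute diameters, but your question concerns the difference between new and stored material.

Measure replicates on both instruments on the day of manufacture and four weeks later. Reasonable starting conditions are 1.0% v/v droplets, 2 mm cells, and 200 profiles taken 10 s apart at each of 500, 1000, 2000 and 4000 rpm. Compare the volume-weighted curves, treating any gain in standard deviation or coarse fraction beyond replicate error as real change.

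Hire the centrifuge for those two dates, and move to in-house DLS, polydispersity included, only if both instruments tell the same story.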